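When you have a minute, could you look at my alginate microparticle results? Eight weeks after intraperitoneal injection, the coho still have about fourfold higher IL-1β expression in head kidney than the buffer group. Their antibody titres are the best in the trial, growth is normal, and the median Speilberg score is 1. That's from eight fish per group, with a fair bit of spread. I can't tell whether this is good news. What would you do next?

It looks like mostly good news, and I'd keep the formulation in the trial. Strong titres, normal growth and minimal adhesions count for more than one variable transcript in eight fish. My best guess is that persisting particles are still providing mild stimulation, although the fourfold estimate itself may be shaky.

I'd first plot each fish's ΔCt and calculate the group difference and confidence interval on that scale. Check that your reference genes are stable and that the controls aren't near the detection limit, where fold changes become unreliable. Then work through these possibilities:

- If most fish are raised, a continuing depot is likeliest. Examine H&E sections of pyloric caeca, fat and head kidney, adding Alcian blue to help locate alginate. Small macrophage cuffs around particles are expected, whereas extensive granulomas or necrosis would justify a lower dose.
- If one or two fish drive the result, check their records for a misplaced injection or infection, particularly bacterial kidney disease in coho. Renibacterium qPCR on spare kidney is a useful check. Keep them in the analysis unless you find an independent reason to exclude them.
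- If the alginate wasn't a low endotoxin grade, impurities could contribute. Compare it with an ultrapure batch, since salmonids are fairly insensitive to endotoxin itself and that assay alone won't clear it.

Meanwhile, run TNFα, IL-8 and IL-10 on your existing cDNA. An isolated IL-1β rise is less concerning than a broad inflammatory response. Then sample again at 12 to 16 weeks, ideally with 12 to 15 fish per group across replicate tanks. Speilberg mainly grades adhesions, so a score of 1 doesn't exclude pigment, fluid or microscopic lesions. Grade pigment separately from 0 to 3 and record abdominal fluid, in the buffer fish too, and check any photographs from week eight. Falling expression with low lesion scores and no excess fluid would satisfy me. If expression and lesions both climb, try half the particle dose or a faster degrading alginate.

In the next trial, include empty particles and antigen alone to separate carrier from cargo, and add a challenge if you can, because high titres don't guarantee protection.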